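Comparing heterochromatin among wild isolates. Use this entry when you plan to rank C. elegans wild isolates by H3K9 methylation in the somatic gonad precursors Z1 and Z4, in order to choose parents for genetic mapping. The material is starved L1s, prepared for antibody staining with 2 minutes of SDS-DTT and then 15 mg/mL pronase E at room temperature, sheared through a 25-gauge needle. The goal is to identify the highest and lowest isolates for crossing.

Every isolate here is a different strain entering the same pronase step. Required times seem to range from about 7 to 30 minutes, on anecdotal grounds, so using the N2 time throughout could lead you to map antibody access instead of heterochromatin.

1. Match larval age and compacted pellet size, staying at or below 40 µL. Larger pellets are thought, loosely, to open faster.
2. Pilot every isolate in duplicate on two days, blind, with the same reagents and shearing. This separates strain differences from handling scatter. Include one larger pellet, and tighten size control if its timing shifts.
3. Examine 1–2 µL under a dissecting microscope every few minutes, from before 7 until as late as 30, to catch both fast and slow tubes.
4. As fragments and single cells (dust at 100x) start to build up, add 900 µL of egg buffer or L15-FBS per 100 µL of pronase. This endpoint yields stainable larvae, though its superiority to a set time is unproven.
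5. Require internal control staining and the presence of Z1 and Z4, since a dim or missing nucleus is otherwise uninterpretable. Check heads and tails for the cell loss that sometimes occurs there.
6. Subtract background and divide by a consistent neighboring nucleus to obtain a relative level. Test the ratio on shorter and longer digests of one isolate, because no one has established that it removes digestion effects.
7. Do not rank an isolate that won't open as low. Such failure is known from only one strain. If the isolate is essential, try an independent stock, accepting that this may not help.

Why do strains digest differently? The cause is unknown, so you cannot predict timing from an isolate's background. Monitor every tube unless all pilot times agree, in which case use one time with spot checks. Choose mapping parents only from isolates that pass the staining checks.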